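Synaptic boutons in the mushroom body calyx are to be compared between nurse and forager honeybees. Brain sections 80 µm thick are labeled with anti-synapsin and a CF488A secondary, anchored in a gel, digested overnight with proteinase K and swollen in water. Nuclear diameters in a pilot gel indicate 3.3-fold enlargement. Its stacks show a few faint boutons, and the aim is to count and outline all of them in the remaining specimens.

A hasty count would miss dim boutons and mistake lost label for sparse synapses. The remedy follows from how brightness arises.

Suppose a bouton of volume V initially holds N fluorophores. A fraction f survives gelation and digestion, while expansion by E increases the volume to VE³. The dye concentration becomes fN/(VE³). At E = 3.3, even perfect retention leaves only about 1/36 of the starting concentration.

Reducing E sacrifices resolution, so we increase the numerator. Adding A fluorophores after digestion gives (fN + A)/(VE³), and those additions escape both destructive steps. A can be substantial because proteolysis may leave accessible epitopes or bindable primary fragments.

Therefore, wash out the protease with PBS and reapply anti-synapsin at 1:50 in PBS with 0.2% Triton X-100 and 2% goat serum. Wash, then reapply secondary at 1:250 in PBS with 1% goat serum. Each incubation takes two days at 4 °C. Wash and expand.

The gain is known only qualitatively. Check it by comparing background-subtracted intensity times E³ in once-stained and restained gels at matched settings and depths, alongside a no-primary control.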